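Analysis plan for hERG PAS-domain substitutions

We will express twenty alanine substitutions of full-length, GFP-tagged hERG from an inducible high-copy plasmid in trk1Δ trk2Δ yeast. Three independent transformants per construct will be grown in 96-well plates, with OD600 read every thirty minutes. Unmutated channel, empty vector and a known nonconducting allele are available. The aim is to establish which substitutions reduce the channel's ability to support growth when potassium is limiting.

We will select just below the KCl concentration at which empty-vector cells begin to grow, provisionally at 7.5 mM. Full-length hERG is expected to rescue at about 5–10 mM. The conventional 1 mM or less is roughly five to ten times too low and would make all twenty substitutions appear inactive. The likely, though untested, reason is that this depolarisation-activated channel seldom opens at yeast membrane potentials.

1. Calibration will precede variant testing. Unmutated hERG and empty vector will be run together at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. We will use the final medium base, as pH, ammonium and stray potassium affect the threshold.

2. Precultures will contain 100 mM KCl. Thoroughly washed cells will enter inducing medium at OD 0.05, with a potassium-free buffer at pH 6.0. Recording will last four to five days at room temperature. Any move to 30°C will require a fresh demonstration of rescue.

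3. Growth rate, μ, will be the slope of ln(OD − blank) against time. We will fix the concentration that reproducibly maximises μ(hERG) − μ(vector), provided that the vector curve stays nearly flat.

4. If both controls fail under selection yet grow at 100 mM, we will increase KCl before judging activity. If both grow, we will decrease it. A strain with intact TRK genes will not serve as validation, because trace potassium sustains it.

5. Each substitution will be scored as [μ(variant) − μ(vector)]/[μ(hERG) − μ(vector)]. The nonconducting allele must score near zero. Constructs that grow poorly at 100 mM will be flagged for toxicity or poor culture health.

Evidence for the expected range is narrow, and experience elsewhere is mixed. The GFP tag is not expected to matter, but scoring will proceed only if calibration confirms rescue with our construct and strain.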